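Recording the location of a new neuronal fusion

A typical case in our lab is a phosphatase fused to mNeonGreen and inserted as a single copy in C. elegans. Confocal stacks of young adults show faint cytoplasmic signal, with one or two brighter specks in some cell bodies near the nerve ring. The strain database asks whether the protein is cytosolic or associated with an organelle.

1. Enter the specks as possible tag aggregates for now. Though monomeric in vitro, mNeonGreen itself can form barely mobile foci, so neither single-copy expression nor switching termini clears them.
2. Examine the tag alone, matching promoter, level, cells and age. Published evidence is slight, and this shows what happens under our conditions.
3. Remake the fusion with mEYFP (A206K) at comparable expression, since that tag remains diffuse unaided.
4. Record an organelle only when specks persist after the exchange, are missing from the corresponding tag-only strain and overlap its marker, because together these exclude the label as the likely cause.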